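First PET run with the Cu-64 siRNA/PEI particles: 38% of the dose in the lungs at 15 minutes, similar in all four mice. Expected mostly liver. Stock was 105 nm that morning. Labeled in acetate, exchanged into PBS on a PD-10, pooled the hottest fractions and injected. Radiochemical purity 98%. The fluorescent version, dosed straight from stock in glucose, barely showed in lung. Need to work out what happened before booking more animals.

My best bet is that the PD-10 exchange into PBS created micron-scale aggregates that lodged in lung capillaries. Salt weakens charge repulsion, and resin contact may contribute. Radiochemical purity wouldn't reveal that, and the 105 nm reading preceded processing.

Before booking mice, do a cold run with DLS after each step, including the usual wait before injection:

1. If size rises after the column, pass the pool through a sterile 0.22 µm PVDF filter. Check recovery and siRNA retention, and require one peak with PDI below about 0.3. If losses are high or aggregates return, equilibrate and elute the PD-10 with 5% glucose, then filter.
2. If it rises during labeling, reduce the acetate concentration and any heating, or label the PEI before complexing.
3. If it holds, compare both formulations in serum, since the chelator or loss of free PEI could alter stability.

Then size the actual injectate, calculating the dose from the filtrate. Pilot two mice to check whether lung uptake falls, adding ex vivo lung counts and fluorescence, since whole-animal fluorescence can underestimate it.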